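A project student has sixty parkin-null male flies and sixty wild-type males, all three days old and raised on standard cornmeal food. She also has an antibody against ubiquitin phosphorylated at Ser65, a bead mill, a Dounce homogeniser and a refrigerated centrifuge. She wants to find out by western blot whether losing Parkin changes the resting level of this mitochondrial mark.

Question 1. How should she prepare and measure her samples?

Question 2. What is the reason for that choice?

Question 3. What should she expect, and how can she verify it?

**Answer 1.** She should lyse the flies whole in detergent, discarding nothing until the membranes are solubilised. A suitable buffer is RIPA, made from 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus protease and phosphatase inhibitors.

Working cold, she places twelve flies per tube in 180 µL with 1.4 mm ceramic beads. She mills them for 10 seconds three times, chilling between runs, and rests the tubes on ice for 10 minutes. After 5 minutes at 21,000 × g, she transfers 90 µL of supernatant, spins it equally hard for 10 minutes and saves 50 µL. She runs 30 µg in LDS sample buffer and expresses the antibody signal relative to a total-protein stain.

**Answer 2.** The tempting alternative, concentrating mitochondria first, can conceal most of the difference she is looking for. The mutant carries the mark chiefly on disrupted, oversized muscle mitochondria, whereas differential centrifugation is designed around healthy ones. The abnormal organelles might sink with the debris or break into pieces too small to collect. Their fate is uncertain, and the loss has not been quantified. Checking ATP5A would not expose it, since the missing population is poor in that protein. Direct lysis removes the need for those organelles to survive isolation.

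**Answer 3.** She should expect a strong signal in mutants and a nearly empty wild-type lane, although wild types still contain traces below detection. Genuine signal disappears on treatment with the deubiquitinase USP2 and is missing from Pink1-null flies. For a positive control, she can feed wild types 5 mM paraquat for three days. Staining flight muscle with the antibody gives confirmation that does not rely on extraction. If she later dissects the mutants, bodies should give more signal than heads, in keeping with its location in muscle.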